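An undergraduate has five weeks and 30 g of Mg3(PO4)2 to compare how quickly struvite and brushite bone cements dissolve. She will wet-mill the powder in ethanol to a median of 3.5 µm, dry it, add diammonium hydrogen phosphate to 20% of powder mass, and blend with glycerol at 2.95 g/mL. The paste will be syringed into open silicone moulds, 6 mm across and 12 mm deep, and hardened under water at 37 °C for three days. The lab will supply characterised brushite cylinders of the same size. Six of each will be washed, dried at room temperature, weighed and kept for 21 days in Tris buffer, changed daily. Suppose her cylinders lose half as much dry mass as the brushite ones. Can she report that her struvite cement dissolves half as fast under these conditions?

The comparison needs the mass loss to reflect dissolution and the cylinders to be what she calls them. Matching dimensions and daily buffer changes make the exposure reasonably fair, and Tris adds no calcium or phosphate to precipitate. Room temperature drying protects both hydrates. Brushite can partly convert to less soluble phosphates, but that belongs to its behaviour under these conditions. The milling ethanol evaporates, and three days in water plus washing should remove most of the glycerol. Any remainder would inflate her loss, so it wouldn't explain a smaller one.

That leaves the identity of her cylinders. Struvite carries six waters per magnesium, about 44% of its mass, and her paste starts with essentially none. All of it must enter from the open end of a mould 12 mm deep while the cement hardens. A less hydrated product is therefore possible. Fine powder might help by reacting faster or hinder by closing off the water's path, and the recipe alone cannot say which.

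The outcome has been measured experimentally in such pastes. At about 3.5 µm they set mainly to dittmarite, the monohydrate, amid much unreacted powder, with only a few percent struvite. Powder near 13 µm makes struvite the main product. Restricted water entry is the suspected cause, and the pattern is established only for this kind of glycerol recipe.

So no, her result would probably describe a cement containing almost no struvite. She should mill only to about 13 µm, keep the other proportions, and get quantitative X-ray diffraction on a spare cured cylinder before starting the buffer test. Curing and testing take 24 of her 35 days, which leaves room for that. If struvite is the main setting product, she can report the measured composition and its mass loss relative to brushite over 21 days in Tris.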